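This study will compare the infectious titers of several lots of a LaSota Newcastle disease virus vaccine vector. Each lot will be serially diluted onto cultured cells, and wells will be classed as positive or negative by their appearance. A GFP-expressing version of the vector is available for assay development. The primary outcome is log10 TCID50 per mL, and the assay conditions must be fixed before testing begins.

Cells are commonly chosen using the GFP vector, but a reporter can cause obvious damage where the vaccine causes little. HEK293 may show only isolated rounding, which lowers apparent titers, and DF-1 may show nothing. We will therefore titrate on adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates or monolayer disruption against trypsin-matched mocks on days 4 and 7. Because supporting evidence is limited and visibility depends on construct and medium, we will first compare cells and media on triplicate plates using the vaccine itself.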